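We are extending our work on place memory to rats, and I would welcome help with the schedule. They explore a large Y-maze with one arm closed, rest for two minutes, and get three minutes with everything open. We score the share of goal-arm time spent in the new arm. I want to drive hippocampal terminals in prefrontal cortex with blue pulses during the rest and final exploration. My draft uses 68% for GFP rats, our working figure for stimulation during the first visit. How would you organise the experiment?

Organise it around finding out whether GFP rats still favour the new arm while the light is flashing. In mice, illumination across the delay and test can erase the preference of opsin-free animals, although identical pulses during the first visit leave it intact. The flashes may draw attention from exploration that earns no reward. Support for this is slim even in mice, so your rats need their own check.

1. Take 68% out of the draft. Use 50–55% as a cautious placeholder, and postpone the main surgeries.

2. Fit opaque covers over the ferrule and headcap, and accustom the rats to the pulses away from the maze. These measures may help, but neither they nor low laser power guarantee normal behaviour.

3. Run tethered, opsin-free rats under three conditions: no pulses, pulses on the first visit, and pulses during the rest and final exploration. Use different animals for each, or counterbalance sessions several weeks apart. Commit to the main cohort only if the third condition is convincingly above 50%.

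4. Size the cohort from that condition alone. Multiply its margin over 50 by the fraction you expect stimulation to remove, and call the result D. About 16 × SD²/D² rats per group gives 80% power at a two-sided 5% level. Supposing an SD of 10 and total loss of preference, your draft implies about five per group, whereas a control mean of 54% implies 100. With controls at 50%, there is no effect left to find.

5. If the pilot hovers near chance, alter the design. You could stimulate during the first visit and ask about encoding. For retrieval, you could pilot object recognition or rewarded T-maze alternation, accepting that they probe somewhat different processes.

6. When the main data arrive, check GFP rats against 50% for each schedule before comparing them with opsin rats. Should all groups be at chance, describe the assay as having failed. You could claim neither that the pathway affects recall nor that it does not.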